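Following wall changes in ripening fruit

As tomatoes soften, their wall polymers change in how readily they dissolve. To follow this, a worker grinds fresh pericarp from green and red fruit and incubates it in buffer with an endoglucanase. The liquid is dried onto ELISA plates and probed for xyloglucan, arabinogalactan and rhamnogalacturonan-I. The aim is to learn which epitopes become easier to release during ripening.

End these incubations with cold. The customary brief boil can strip much of the arabinogalactan and rhamnogalacturonan-I signal from the liquid of raw plant digests, probably by precipitating proteins that carry the glycans. A real difference between stages could then be obscured, even though both were handled identically.

Stand the tubes on ice for 5 minutes and centrifuge at 4,000 × g for 15 minutes at 4 °C. Pass the cold liquid through a low-binding 0.2 µm filter, snap-freeze aliquots and keep them at −80 °C. Thaw on ice and coat at a common dilution.

The warning rests on limited evidence from grasses, and fruit may differ. Prepare replicate enzyme-free controls for each stage, heat an additional set, and allow heating only for antibody groups that agree within replicate variation.

Chilling leaves the enzyme intact. Coat clarified control liquid containing a little xyloglucan with and without fresh enzyme. If the enzyme reduces binding, measure xyloglucan in a separate heat-inactivated aliquot, keeping unheated liquid for the pectic epitopes.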